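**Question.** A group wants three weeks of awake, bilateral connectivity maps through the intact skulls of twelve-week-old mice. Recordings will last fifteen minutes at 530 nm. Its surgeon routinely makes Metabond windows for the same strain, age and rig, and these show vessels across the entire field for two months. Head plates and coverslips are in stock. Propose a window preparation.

**Model answer.** The cortex will be seen through a bonding layer, and a layer that sets without a trigger may harden before its faults are cleared. If that leaves opaque spots, both they and their counterparts in the other hemisphere are lost to analysis. This is the argument for NOA61, which permits corrections up to the moment of UV curing.

That loss requires defects to remain in the finished window, however, and outcomes vary between laboratories, with experienced groups reporting months of use from Metabond. This surgeon already obtains full coverage under matching conditions for longer than the experiment needs. A new adhesive would have no missing area to recover.

The group should use its established method. The same surgeon should attach the plate, bed the coverslip in Metabond on clean, dry bone, and cap it, confirming the view as usual at each session.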